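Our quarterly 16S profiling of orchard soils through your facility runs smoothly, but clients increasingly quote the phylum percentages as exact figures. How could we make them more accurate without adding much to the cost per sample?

The best value is measuring the uncertainty and printing it on the report, because extraction, primers and gene copy number keep 16S percentages from ever being exact.

1. Include a whole-cell mock community in each batch to reveal bias. If tough Gram-positives come out low, test longer bead beating.

2. Run a frozen aliquot of one homogenised orchard soil each time, and extract every tenth sample twice, to measure repeatability.

3. Pool 15 to 20 cores per block, at a consistent depth and distance from the trees.

4. Check a few extracts once against qPCR shares (phylum copies over total 16S). Even phyla with poor predicted primer coverage can read high, so flag excesses and deficits. Don't rescale, as qPCR has biases too.

5. Report rounded values with ranges from your replicates, such as "about 20% of reads, typically within 3 points on retesting".

Skip copy number correction, which is unreliable for soil taxa, and overlap old and new methods for a quarter before changing anything.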